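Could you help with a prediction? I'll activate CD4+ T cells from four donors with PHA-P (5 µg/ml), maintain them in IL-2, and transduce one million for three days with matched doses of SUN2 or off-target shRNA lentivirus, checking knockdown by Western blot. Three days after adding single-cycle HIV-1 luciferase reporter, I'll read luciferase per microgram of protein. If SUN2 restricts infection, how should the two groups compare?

Let's trace the signal. The reporter enters, reverse transcribes, integrates and expresses luciferase once, without spreading. If SUN2 hinders any of those steps, removing it gives us more light from the same inoculum.

We should consider whether six days of lentiviral shRNA changes the cells' activation, since HIV infection depends strongly on that. Both groups share the donors, PHA, IL-2, vector dose and timing, so the general burden of transduction should largely cancel. Dividing by protein also roughly corrects for differences in cell number.

That leaves an effect of losing SUN2 itself, a nuclear envelope protein whose depletion can slow T cell proliferation. But less active cells generally support less infection, so this would tend to shrink an increase rather than fake one. To reverse the prediction, it would have to outweigh the restriction being relieved, and nothing given indicates that. Cell counts, viability and CD25 at challenge would help us interpret a flat or lower result.

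So, if SUN2 restricts infection and the blot confirms knockdown, we expect higher luciferase per microgram in the SUN2 shRNA cells than in each donor's off-target control. The rise may be modest, because untransduced cells and residual SUN2 dilute it, and it won't identify which step SUN2 restricts.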